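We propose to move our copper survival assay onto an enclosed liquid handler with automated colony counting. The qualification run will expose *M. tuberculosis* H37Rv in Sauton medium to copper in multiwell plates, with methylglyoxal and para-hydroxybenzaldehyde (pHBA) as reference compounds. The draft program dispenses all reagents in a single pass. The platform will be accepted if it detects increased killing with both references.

The single dispensing pass gives pHBA no lead time. This reference increases copper killing when it precedes the metal by 24 hours, and in routine use it has appeared to lessen killing when the two are dispensed together. An accurate instrument could therefore fail qualification. Advancing both references would merely move the problem, since methylglyoxal sensitizes on coaddition and users find it protective as a pretreatment. The working schedules are established, although their margin over the reversed ones has not been measured side by side.

The program will be divided into two passes, and the run will proceed as follows.

1. One culture will be distributed among all wells. The first pass will deliver pHBA to 1.2 mM in its combination and aldehyde-only wells.
2. The second pass, 24 hours later, will deliver copper to all challenge wells. Methylglyoxal will be diluted immediately beforehand and delivered in this pass to its combination and aldehyde-only wells, at a concentration nontoxic alone.
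3. Several copper concentrations will be included to accommodate run-to-run changes in sensitivity. Untreated and copper-only wells will receive matching vehicle additions in each pass.
4. Samples will be plated after 10 days at 37°C, and the run will be repeated with an independent culture.

The primary measure will be log10 colony-forming units with copper alone minus log10 colony-forming units with the combination, calculated within each run at each copper concentration. Positive values will denote sensitization. Concentrations at which copper alone leaves no countable survivors will be treated as uninformative. Aldehyde-only wells will be checked against untreated wells for toxicity, and every result will be reported with its dispensing schedule.

We will accept the platform if both references reproducibly increase killing at partly lethal copper concentrations, with pHBA delivered in the first pass and methylglyoxal in the second.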